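An electrophysiologist would naturally assume that a real proton current reverses direction near the voltage predicted from pH. In tiny suppressor cells from mouse tumors, however, electrical leak drags the apparent reversal toward zero. Insisting on the textbook value would probably discard many valid recordings, so identity is better established by pH responses and a known blocker.

More generally, a standard drawn from robust examples removes one kind of true case. The accepted data then cannot tell us whether that kind exists.

Exercise.

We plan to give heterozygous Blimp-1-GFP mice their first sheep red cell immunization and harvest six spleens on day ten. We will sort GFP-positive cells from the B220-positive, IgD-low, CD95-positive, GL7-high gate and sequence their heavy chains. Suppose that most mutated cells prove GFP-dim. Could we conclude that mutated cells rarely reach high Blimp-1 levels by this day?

Solution. High GL7 is an entry requirement, like the correct reversal voltage, and maturing cells correspond to the small cells that fail it. Germinal center cells appear to lose GL7 as Blimp-1 rises. The gate therefore favors dim cells, and the supposed result cannot establish that bright ones are rare.

Simply waiving the requirement would introduce another error, because cells lacking GL7 are a mixture. The Blimp-1-bright ones are mutated, whereas the dim ones are mostly germline, although evidence for the latter is thin.

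Gate on B220, IgD and CD95, and display GL7 against GFP. Collect GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells. Leave out GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells. Sequence a few from every fraction, including those rejected, and only then compare the numbers of mutated dim and bright cells.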